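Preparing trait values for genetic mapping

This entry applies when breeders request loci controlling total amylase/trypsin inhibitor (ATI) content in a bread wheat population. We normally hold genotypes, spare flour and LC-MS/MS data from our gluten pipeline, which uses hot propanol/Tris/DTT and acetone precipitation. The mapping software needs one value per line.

Mapping the existing totals could understate loci that control inhibitors 0.19, 0.53 and WASI. Despite high protein yields, the gluten pipeline tends to under-recover these without improving CM-type recovery.

1. Return to the flour, because the shortfall depends on each line's composition and has no established correction factor.
2. Extract 50 mg twice at room temperature, using 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes each. This matters most, since ATIs are salt-soluble and should give higher totals this way.
3. Pool and vacuum-dry the supernatants to avoid precipitation losses.
4. Dissolve in equal parts Tris (pH 8.5) and 1-propanol, adding labelled peptides to compensate for ion suppression. Reduce, alkylate, dry and trypsinise overnight to release peptides.
5. Inspect peptide specificity so that shared peptides are not counted twice.
6. Sum whole-extract nmol × kDa / mg flour across ATIs to obtain mg/g. Also map ATI per total protein, since lines may differ in protein content.
7. Before mapping, compare each ATI in replicate parental samples under both workflows, because reports on extraction conflict.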